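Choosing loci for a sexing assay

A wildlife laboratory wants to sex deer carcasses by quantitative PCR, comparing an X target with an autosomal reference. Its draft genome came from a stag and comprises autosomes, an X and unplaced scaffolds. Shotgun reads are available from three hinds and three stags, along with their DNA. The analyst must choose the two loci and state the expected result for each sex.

Shotgun reads accumulate in proportion to the copies an animal carries, whereas chromosome labels come from the assembly process. A stag's Y sequence can be joined to the X or an autosome, sometimes in megabase blocks. A target chosen by label alone may therefore be missing from hinds.

Before choosing primers, scale each animal's coverage to its autosomal level. Plot both sexes along all chromosomes, retaining uncovered sites and widening windows until autosomal ratios settle. Interpret each locus by its local ratio.

|Female:male depth|Class|Normalised Ct in hinds|
|---|---|---|
|Near 2|X-specific|One cycle earlier than stags|
|Near 1|Autosomal or pseudoautosomal|Equal to stags|
|Below about 0.3|Candidate Y|No specific product|

Take the target from the first class and the reference from an autosomal region in the second. Avoid intermediate regions, because some genuine Y sequence exceeds 0.3. Confirm Y candidates by showing that PCR gives a product only in stags. Finally, validate the chosen pair on deer of known sex, since primers may also recognise a similar copy elsewhere.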